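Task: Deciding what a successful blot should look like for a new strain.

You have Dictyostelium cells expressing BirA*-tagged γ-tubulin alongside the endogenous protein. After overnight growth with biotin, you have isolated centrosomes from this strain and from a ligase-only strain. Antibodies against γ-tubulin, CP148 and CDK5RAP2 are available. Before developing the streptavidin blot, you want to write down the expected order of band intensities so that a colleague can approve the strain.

The detail that matters is the bait, because Dictyostelium γ-tubulin accepts biotin poorly even when it carries the ligase. Expect strong CDK5RAP2 and CP148 bands, a weak fusion band, and little or nothing at endogenous γ-tubulin.

Ranking by distance would put both forms of γ-tubulin first and could condemn a good strain. Intensity roughly follows local amount × proximity factor × ability to accept biotin, and here the last factor wins. This order is qualitative, and a lack of exposed lysines is only a possible cause.

Ask your colleague to make these checks.

1. Identify background in the control, including the carboxylases near 77 and 80 kDa that persist in centrosome preparations.
2. Assign bands by realigning strips of one blot probed separately with streptavidin and each antibody.
3. Approve the strain if the fusion is centrosomal and labels neighbors above background. If it labels nothing, examine expression, ligase activity and biotin supply.

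If another expected partner is missing, make it the bait. Weak self-labeling alongside strong labeling of its neighbors would suggest that it too is a poor substrate.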